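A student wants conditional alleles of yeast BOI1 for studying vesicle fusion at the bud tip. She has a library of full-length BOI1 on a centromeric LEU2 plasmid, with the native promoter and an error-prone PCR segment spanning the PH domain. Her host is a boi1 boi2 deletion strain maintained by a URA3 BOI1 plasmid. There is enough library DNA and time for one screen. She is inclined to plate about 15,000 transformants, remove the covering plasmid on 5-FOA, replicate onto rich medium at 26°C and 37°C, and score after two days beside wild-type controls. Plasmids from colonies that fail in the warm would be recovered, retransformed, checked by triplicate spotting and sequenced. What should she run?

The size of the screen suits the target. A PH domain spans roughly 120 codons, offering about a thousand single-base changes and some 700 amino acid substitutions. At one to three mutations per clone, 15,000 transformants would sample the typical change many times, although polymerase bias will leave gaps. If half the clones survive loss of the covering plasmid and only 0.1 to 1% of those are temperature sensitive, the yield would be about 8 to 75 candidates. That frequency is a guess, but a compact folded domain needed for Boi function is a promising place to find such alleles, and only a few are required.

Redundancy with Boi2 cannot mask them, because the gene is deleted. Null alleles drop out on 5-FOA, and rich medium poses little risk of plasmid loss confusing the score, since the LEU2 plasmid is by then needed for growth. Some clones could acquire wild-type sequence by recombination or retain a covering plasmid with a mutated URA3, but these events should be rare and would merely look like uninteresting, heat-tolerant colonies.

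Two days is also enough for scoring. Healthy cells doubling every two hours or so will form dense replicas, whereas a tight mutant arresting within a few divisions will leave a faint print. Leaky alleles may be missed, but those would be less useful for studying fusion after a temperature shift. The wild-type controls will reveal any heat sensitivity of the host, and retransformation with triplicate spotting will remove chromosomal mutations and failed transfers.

The choice she cannot revisit is the screening temperature, because colonies passed over are gone for good. Is the hottest plate necessarily the strictest test? Folding arguments would say so, and only experimental findings on this protein, so far limited, suggest otherwise. Boi1 with substitutions in its PH domain can stop supporting growth at 35°C while working reasonably well at both 26°C and 37°C. A rise in the lipid PI(4,5)P2 with heat may compensate for the defect, although that is unproven and the frequency of such alleles is unknown. Her planned plates would score them as healthy, whereas a 35°C replica would expose them.

She should therefore spread the library over about fifty plates, grow it at 26°C through the 5-FOA step, and print each plate to 26°C, 35°C and 37°C. If only one warm set is manageable, it should be 35°C. Any colony that grows cool but fails at either warm temperature after two days goes on to plasmid recovery, retesting at all three temperatures and sequencing.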